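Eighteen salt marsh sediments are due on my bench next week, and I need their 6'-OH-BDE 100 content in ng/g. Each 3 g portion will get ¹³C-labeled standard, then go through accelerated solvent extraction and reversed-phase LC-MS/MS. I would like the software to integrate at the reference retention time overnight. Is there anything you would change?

An overnight result would leave out signal, because the native compound and its label each give an additional peak just before the expected one. That finding rests on a single laboratory's workflow, but make summing your default. In every injection, find the pair in the ¹³C trace, add the two areas in each channel, and divide the native total by the labeled total. Calibrate the same way. Expect relative recovery near 50% even so. Extract a spiked blank sediment alongside the eighteen, and report its recovery with your summed results.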